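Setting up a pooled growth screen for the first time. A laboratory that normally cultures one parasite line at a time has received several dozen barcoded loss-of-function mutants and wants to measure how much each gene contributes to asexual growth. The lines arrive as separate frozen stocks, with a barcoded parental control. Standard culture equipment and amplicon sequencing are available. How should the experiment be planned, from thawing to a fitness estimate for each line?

I'd recover the lines separately, pool them, and follow their barcodes for six cycles. Thaw in batches of eight to twelve, confirm each barcode and disruption, and freeze backups. Make small pools from each batch and freeze them as rings, so you can later thaw a few vials together. Pilot the PCR on known DNA mixtures meanwhile.

After two recovery cycles, synchronize and combine the pools, aiming for equal numbers of each mutant and 10 to 20% parent. Include a known slow grower if possible. Split into three flasks, for example 10 mL at 2 to 3% hematocrit for P. falciparum, and take the baseline sample then. Keep parasitemia between about 0.3 and 3%, transferring at least a million parasites per passage, and save a pellet every cycle at the same stage.

Amplify all samples together with minimal PCR cycles, dual indexes and a water control. Aim for 1,000 or more reads per barcode per sample, adding PhiX for diversity.

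For each flask, fit the natural log of mutant over parent reads against cycle number, dropping late points with very few reads. Exponentiating the slope gives relative fitness per cycle, regardless of starting abundance. Repeat with independently assembled pools and different blood donors for confidence intervals, then confirm important hits by pairwise competition, ideally with a second clone.

The estimates apply to the medium you used, so keep to one supplement lot and report it. If the set includes P. falciparum invasion genes, run parallel flasks in Albumax and human serum after two cycles of adaptation to each, since Albumax can mask the cost of losing a ligand.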